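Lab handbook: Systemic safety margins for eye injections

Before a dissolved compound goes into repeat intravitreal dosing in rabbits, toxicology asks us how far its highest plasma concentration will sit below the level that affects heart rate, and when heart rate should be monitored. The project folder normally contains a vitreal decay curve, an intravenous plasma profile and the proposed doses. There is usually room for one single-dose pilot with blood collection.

These data arise from separate processes: vitreal samples record departure from the vitreous, and intravenous samples record what happens once drug is in blood. Neither captures the journey between, which can be nearly as slow as vitreal elimination. Joining them directly may predict a 2-hour peak for a small molecule that really peaks at 10–24 hours, at roughly half the height. Both the margin and the monitoring window would be wrong.

1. Include a transit compartment to allow for that delay. For vitreous (A), transit (B), central (C) and peripheral (P) amounts, write:

   dA/dt = −k1·A

   dB/dt = k1·A − k2·B

   dC/dt = k2·B − (k3 + k5)·C + k4·P

   dP/dt = k3·C − k4·P

   Start A at the total dose across eyes and everything else at zero. Concentration is C/V, where V is central volume.

2. Fix k1 from vitreal decay and k3, k4, k5 and V from intravenous data, so they cannot absorb the delay. Weight proportionally when estimating rates, so low concentrations count. Drop P if intravenous decline is monoexponential.

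3. Simulate both direct transfer (k1·A feeds C) and transit with k2 at k1/3, k1 and 3·k1, because some drugs peak well within one vitreal half-life. With slow transit and fast systemic elimination, Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5. For equal rates, the first term is 1/k1.

4. Sample densely from the first hour through three vitreal half-lives, with a tail to six. This matters most, since only post-injection plasma determines k2. If the first sample is highest, you may have missed the peak.

5. Confirm dose proportionality, then fit one k2 across doses. Refit V only if imprecise, checking that it stays within its original confidence interval.

6. Compare rise, peak and tail before setting the margin and monitoring window. Total area cannot decide, since both models give dose/clearance. If k2 greatly exceeds k1, direct transfer suffices.

Evidence for transit is thin and differs among labs, so check each compound and species. Depots, ocular metabolism and nonlinear clearance need extra terms.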